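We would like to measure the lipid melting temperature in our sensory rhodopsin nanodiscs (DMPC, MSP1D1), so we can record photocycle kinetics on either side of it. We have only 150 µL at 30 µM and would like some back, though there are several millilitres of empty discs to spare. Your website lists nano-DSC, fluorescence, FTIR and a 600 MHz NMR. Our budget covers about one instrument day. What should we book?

Book fluorescence for a Laurdan melt. It needs only about 10 µL of your sample, whereas nano-DSC would take most or all of it.

1. Dilute loaded and empty discs to about 1 µM in your kinetics buffer, using microcuvettes. Add one Laurdan per 200 to 500 lipids and incubate for 30 min at 30 °C in the dark.
2. Excite at 350 nm and read 440 and 490 nm from 5 to 45 °C in 2 °C steps, empty discs first.
3. Compare generalised polarisation midpoints, since retinal absorption skews absolute values.

Expect a broad transition around 25 to 30 °C in empty discs. A protein alters lipid packing across much of so small a disc and could shift this by perhaps 10 °C, with the size and direction uncertain for yours. Record kinetics at least 10 °C either side of the loaded midpoint. If retinal quenches too strongly, try proton 1Ds of the lipid chains against temperature on your loaded stock in a 3 mm tube, then recover it. Nano-DSC on the empty discs gives only a rough guide.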